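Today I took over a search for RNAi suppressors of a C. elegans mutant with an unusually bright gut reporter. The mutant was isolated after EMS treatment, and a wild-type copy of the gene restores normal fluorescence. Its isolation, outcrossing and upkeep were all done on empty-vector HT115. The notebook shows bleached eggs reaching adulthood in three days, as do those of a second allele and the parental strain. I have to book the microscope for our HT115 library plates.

Can I trust the three-day timing? I would doubt it if it came from OP50 plates, because switching to HT115 can reveal a leftover mutation that stalls growth. But this line has always eaten HT115, and on that food it keeps up with both another allele and its parent. The timing already applies to my screen, so no extra diet test is needed. I will book day three, compare each clone with the mutant on empty vector, and confirm suppressors in the second allele.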